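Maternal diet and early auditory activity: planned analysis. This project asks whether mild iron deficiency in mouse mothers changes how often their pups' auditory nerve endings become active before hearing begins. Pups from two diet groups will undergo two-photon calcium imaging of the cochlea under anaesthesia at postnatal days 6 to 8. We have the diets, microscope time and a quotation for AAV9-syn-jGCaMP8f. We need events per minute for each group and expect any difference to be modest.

Both groups will carry NeuroD1-Cre and Cre-dependent GCaMP6f. This is the plan's most consequential choice. Although jGCaMP8f is newer, injecting it neonatally can leave detected rates roughly tenfold lower, probably because weakly expressing terminals give too few photons for small events to clear the noise. Dividing by the number of labelled terminals would not restore those events, and antibody staining would not prove sufficient live brightness. Virus could provide lower bounds for an all-or-nothing contrast between identically injected groups, but our question is subtler.

1. We will open the apical bone while keeping the membranes of the cochlear duct intact, since tears enlarge and prolong the supporting-cell waves that synchronise hair cells.
2. Every field will be recorded for five minutes or more, covering both the busier pillar side and the quieter modiolar side.
3. We will replace frames blurred by breathing to keep the timing, correct lateral drift, and interpolate traces over the gaps.
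4. Terminals will be segmented from the mean image by top-hat filtering and Voronoi-Otsu labelling. Each will go to its nearest hair cell, with trace correlation settling doubtful cases.
5. Using baseline fluorescence F0, we will compute (F − F0)/F0 and retain peaks above twice the trace's standard deviation with a half-maximum width over 200 ms.
6. A terminal's rate will be its count divided by recording time. Hair cell rates will pool terminals, merging peaks within one second.
7. We will report the active fraction of visible terminals alongside recording duration.

Controls should show around four terminals per hair cell in one plane and one or two pooled events per minute. If rates are several times lower, we will investigate detection first. The expression explanation has not been tested alone, and transgenics may also lose events, so we will plot rate against brightness and noise in both groups before attributing anything to diet.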